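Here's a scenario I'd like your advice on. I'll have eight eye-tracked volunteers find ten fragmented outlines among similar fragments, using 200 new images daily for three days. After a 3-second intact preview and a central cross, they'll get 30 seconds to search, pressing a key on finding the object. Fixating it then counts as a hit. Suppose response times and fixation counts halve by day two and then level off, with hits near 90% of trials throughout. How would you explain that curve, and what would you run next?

On each trial, a volunteer studies an intact outline, holds it in memory through the central cross, and scans the clutter until some fragments fit. The preview refreshes the target just before it is needed. Each shape recurs about twenty times daily, while the images never repeat, so the shapes and the task can be learned but particular displays cannot.

The volunteer also decides when to stop, and after hundreds of trials might simply press on weaker evidence. To halve search time that way, however, many searches would have to end before the target was located. Gaze would then often be in the wrong place, since a guess rarely lands on the object, and hits would fall. They stay near 90% of all trials. Less double-checking of an already located object could contribute, but would explain the whole change only if about half of the initial trial time was needless checking. That is unlikely in a difficult search, and splitting trials at the first target fixation will show its share. Hits should be scored from gaze at the keypress.

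A more open question is what has been learned. By day two, the volunteer knows both these ten shapes and how to search fragmented displays, and either could supply a substantial part of the gain. This limits claims about object-specific memory without undermining the improvement itself.

The curve is best read as real, rapid learning that makes search more efficient, then approaches a limit set by clutter, peripheral vision and the need to move the eyes. Time and fixation count halving together implies fewer fixations of similar duration. The next experiment should be a transfer session interleaving the trained outlines with new ones of matched difficulty, using the same preview. A return towards day-one performance for new outlines would indicate shape-specific learning, equal speed would indicate general skill, and an intermediate result would indicate both.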